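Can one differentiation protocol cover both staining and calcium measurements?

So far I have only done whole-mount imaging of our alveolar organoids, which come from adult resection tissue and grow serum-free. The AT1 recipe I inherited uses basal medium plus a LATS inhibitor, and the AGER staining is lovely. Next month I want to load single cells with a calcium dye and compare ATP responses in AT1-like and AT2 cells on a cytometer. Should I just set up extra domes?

Keep that recipe for fixed imaging, but change it for the calcium work. Adult organoids deprived of Wnt activators and growth factors under LATS inhibition can stain beautifully while being in poor condition and very hard to dissociate. Injured cells leak dye and have raised resting calcium, and extra domes will not cure that.

Instead, put the inhibitor straight into your full growth medium, CHIR99021 included. AGER still comes on strongly, and the organoids carry on expanding. After ten days or so of ordinary culture, dose for seven, feeding about three times. If you use TRULI, 10 µM is a sensible first guess.

Be patient at harvest, since warm TrypLE may take thirty minutes. Triturate and look under the microscope every four, and add cold wash medium as soon as most cells have separated. Distinguish your populations with AGER, remembering that the positives are mainly partway to AT1.

I cannot quote a survival improvement, as it has not been quantified. Do a practice run for live yield and calcium responsiveness, comparing AGER staining before and after digestion.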